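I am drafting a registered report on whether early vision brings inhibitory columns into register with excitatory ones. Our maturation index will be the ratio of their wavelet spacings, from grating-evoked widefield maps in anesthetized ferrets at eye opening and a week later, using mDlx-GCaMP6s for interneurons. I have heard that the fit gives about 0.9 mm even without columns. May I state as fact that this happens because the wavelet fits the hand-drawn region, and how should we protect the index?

You may state the effect as fact, but present that cause as likely. The fit could instead be favoring the longest wavelengths it is offered. Suitable wording would be, "Uniform maps yield spacings near 0.9 mm, probably because the wavelet fits the region of interest." The safeguard is valid under either explanation.

You do need that safeguard. At eye opening, expect interneuron values roughly a fifth above excitatory ones but close to their uniform-map values, with the cell types agreeing a week later. Your index could fall toward one without any columns narrowing.

1. Filter at 0.05–3.2 mm, avoiding narrow bands that can impose periodicity. Check for repeated patches and graph correlation over distance. A marked nonlinearity supports modules, while a near-linear slope indicates widespread correlation.
2. Apply Morlet wavelets to a grid of seed maps, with k = 7, 24 orientations and wavelengths every 0.005 mm from 0.5 to 1 mm. Take each ferret's mean best wavelength.
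3. Most importantly, repeat that exact procedure with each ferret's region set to a constant correlation. Should mean subtraction abolish this null, a smooth, nonrepeating decay with matched noise is worth trying first.
4. In every group, test data against null with animals as pairs. Publish both values and the confidence interval of the difference.
5. Transfer any doubtful group's regions onto plainly modular maps. If the spacing holds, the regions are adequate for columns that strong.

Avoid writing that a group matching its null has no columns. They might lie about 0.9 mm apart, be concealed by broad activity, or show up in spontaneous recordings. Two-photon imaging can independently indicate broad coactivation, through high correlations in pairs both under 100 µm and 300–400 µm apart. Mention also that your ratio spans different animals, constructs and regions, which could contribute to it.

Register the rule that the index will be calculated only at ages where both cell types show repeating patches and depart from their nulls.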